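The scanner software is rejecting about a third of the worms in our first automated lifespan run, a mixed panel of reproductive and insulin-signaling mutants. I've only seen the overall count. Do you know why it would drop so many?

I can't tell from the total, but with that panel I'd first suspect that the rejections are concentrated in a few strains whose worms die or look different from what the software expects. It generally looks for a worm-shaped object that gradually stops moving, and bagged or ruptured animals often fail that test.

Export the rejections by genotype, plate, scanner position and age, then view the images for 30 to 50 rejected objects, including some wild type. That should distinguish the main possibilities:

- Losses in particular strains during early or middle adulthood suggest bagging or rupture. Annotate these as separate fates. FUdR at about 25 to 50 µM from late L4 prevents bagging, but can alter lifespan in a genotype-dependent way, so loading after reproduction is often safer for your panel. Record losses before loading too. If you have unmated spermless females such as fog-2, they cannot bag, but half or more may rupture. This varies between labs, so check their images before deciding how many extra to start.
- Intact worms rejected in particular strains suggest a classification problem. Small or pale animals can miss the size and contrast filters, and old daf-2 animals can stay nearly motionless for days. Adjust the settings against hand-annotated images, and make sure imaging outlasted the longest-lived strain.
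- Losses across all strains, with worms touching or at the edges, suggest crowding or wandering. Aim for about 30 to 35 per plate on a central lawn, without progeny.
- Losses clustered by plate or scanner suggest fogging, drying, contamination or poor focus. Standardize agar volume and drying, check focus, and spread genotypes across scanners.

Also check what the count represents. If it counts objects, many rejections may be debris or lawn features, and nothing is wrong if accepted deaths roughly match the number you loaded.

Keep the raw images, since reannotation may rescue this run. Hold off comparing curves until you have the breakdown, because uneven exclusion can bias the strain rankings, and analyze with bagging and rupture both censored and counted as deaths. Next time, hand-score two or three plates per strain alongside as a check and a fallback.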